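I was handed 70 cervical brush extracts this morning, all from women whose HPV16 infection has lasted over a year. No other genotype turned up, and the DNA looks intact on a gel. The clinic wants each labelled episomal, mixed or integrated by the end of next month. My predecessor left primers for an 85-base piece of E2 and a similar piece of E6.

What could those primers see? Any break that spares those 85 bases leaves the ratio normal, so I need coverage from E1 through L1, late genes included. I'll tile E1, E2, E4/E5, L2 and L1 with five 1–2 kb amplicons, leaving minimal gaps, and make a similarly long E6/E7 reference. Each gets longer extension and its own standard curve. I'll keep the smallest tile-to-reference ratio, since averaging would bury a lone break. Pending intact controls, below 0.1 means integrated, 0.1–0.9 mixed, and anything higher presumed episomal.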